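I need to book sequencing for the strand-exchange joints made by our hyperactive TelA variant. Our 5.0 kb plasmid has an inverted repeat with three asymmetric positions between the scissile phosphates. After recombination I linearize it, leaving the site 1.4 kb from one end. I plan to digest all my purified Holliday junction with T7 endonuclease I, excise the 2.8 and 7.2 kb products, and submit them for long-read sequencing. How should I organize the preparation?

Test a small aliquot before booking, because the fragments you want may be scarce. Your sizes assume that two strands are cut and the arms stay paired. Junctions made by hyperactive TelA at inverted repeats can instead break mainly into single arms, even under mild digestion. Yours would run at 1.4 and 3.6 kb and would lack an intact joint.

Three asymmetric positions are no guarantee. The same site can give clear two-arm products or mostly single arms, for unknown reasons.

Use your variant to make junctions on supercoiled plasmids with symmetric and asymmetric centres. Linearize, purify each slow species, and digest them identically. Include junction without nuclease to reveal ordinary telomere resolution products, and digested unreacted linear DNA to reveal cutting at the site. Look for both single arms and the 2.8, 5.0 and 7.2 kb products.

If arms dominate, lower the nuclease dose and sample over time. This is an unproven remedy, so scale up only once you see recoverable 2.8 and 7.2 kb bands. Their absence would not show that like arms never joined.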